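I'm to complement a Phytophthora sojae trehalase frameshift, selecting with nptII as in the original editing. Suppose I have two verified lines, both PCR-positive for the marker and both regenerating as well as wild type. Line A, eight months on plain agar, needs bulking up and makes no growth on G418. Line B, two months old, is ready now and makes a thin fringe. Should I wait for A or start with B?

The obvious objection to A is lost vigour after long culture, but its normal regeneration answers that.

What concerns me more is that I'd be counting a weakened function as an absent one. A sensitive test can turn a small remainder into a full positive. I remember that the TN6 mutant of the chaperone TAPBPR, supposedly inactive, still brings immune proteins to the cell surface when overexpressed, probably by helping newly made ones.

Here the remainder is B's old nptII, and the sensitive test is survival among a huge number of protoplasts. That fringe means many false positives, which I'd spend weeks purifying as transformants. A's PCR band is no such warning: in P. sojae, fresh nptII can confer resistance beside a fully silent copy. Transcript and resistance have to be gone, while the DNA can stay.

I'll wait for A. I'll confirm no growth on 50 μg/ml G418 beside wild type and a resistant line, then require undetectable nptII by RT-PCR, with actin and the resistant line as controls. If its protoplasts, given no plasmid, regenerate without drug and yield nothing with it, I'll transform with fresh nptII at that concentration.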